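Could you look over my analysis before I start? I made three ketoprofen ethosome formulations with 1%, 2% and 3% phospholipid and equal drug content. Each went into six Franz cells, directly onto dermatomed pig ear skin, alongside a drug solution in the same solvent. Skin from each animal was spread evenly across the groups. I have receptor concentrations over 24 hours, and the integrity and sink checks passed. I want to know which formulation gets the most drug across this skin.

Go ahead with the usual permeation analysis. A lipid series needs extra care when release is measured through a synthetic filter. The filter is meant to be an inert support, but vesicles may associate with it and appear to release slowly, so every formulation must be compared on different filter materials. Your formulations sit directly on skin. Any interaction with that barrier is part of what you want to measure, and there is no filter to qualify.

1. Calculate the cumulative amount permeated per area as Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the exposed area.
2. Plot Q against time for each cell and fit the steady, straight portion. The slope is the flux, and the time-axis intercept is the lag.
3. Compare fluxes and 24-hour amounts with confidence intervals, treating animal as a block.

Report the result as a ranking of permeation through pig ear skin, with the solution as your reference.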